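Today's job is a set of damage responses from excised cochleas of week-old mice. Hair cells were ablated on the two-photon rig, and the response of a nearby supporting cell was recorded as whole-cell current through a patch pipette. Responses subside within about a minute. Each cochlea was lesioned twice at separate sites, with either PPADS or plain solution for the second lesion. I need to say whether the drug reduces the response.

Ablation, cochlea and PPADS make me check what was actually measured. When the readout is two-photon brightness, injured epithelium can light up without an indicator, with much the same duration and drug sensitivity as a calcium signal. That calls for identically lesioned indicator-negative tissue. Here the readout is current through an electrode. A change in the tissue's optics cannot add to it, so I have no need for that comparison and can do the ordinary paired analysis.

I will check that holding potential and distance from the lesion were consistent, and exclude recordings in which the seal failed or series resistance drifted. For each response, I will subtract the mean holding current over the preceding 30 seconds, then measure the peak and integrate the charge over a fixed window.

Each cochlea contributes one value per measure, the second response minus the first. I will compare these changes between PPADS and plain solution, which accounts for order, and give confidence intervals. If the fall is greater with drug, I will report that PPADS reduces the damage-evoked current.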